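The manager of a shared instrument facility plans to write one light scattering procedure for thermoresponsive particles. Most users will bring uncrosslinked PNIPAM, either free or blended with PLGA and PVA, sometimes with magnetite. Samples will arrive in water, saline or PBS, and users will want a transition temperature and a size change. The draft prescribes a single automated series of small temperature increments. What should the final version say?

**1. Can the single series supply both numbers?**

No. Its pauses slow the heating, which leaves these particles larger in water at the same final temperature. Magnetite-loaded blends can appear almost inert, although rapid heating roughly halves their diameter.

**2. Which runs should the procedure require?**

For the size change, users measure at 25 °C, jump to 60 °C and remeasure. In water, about 13 °C/min and 30 seconds of equilibration will serve. They then cool to 25 °C and check that the initial distribution returns. They keep concentration fixed and record the achieved rate and whether sizes are weighted by volume or intensity. For the transition, they make a separate run from 30 to 36 °C in 1 °C steps.

**3. What should it add for saline and PBS?**

Free PNIPAM at 70 °C aggregates for hours in these media, and brief cooling may not reset it. Whether PVA-stabilised blends follow suit is uncertain. Require a prompt reading at a fixed delay, a water control for comparing drift, and a record of the medium and time since heating.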